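A gene editor would naturally assume that a permanent, harmless edit keeps its share of a culture. Yet after delivery with the polymer polyethylenimine, that share can shrink. The edited cells probably took up the most toxic reagent, and their neighbours outgrow them.

Yeast geneticists meet something similar when deleting a gene seems to cure a heat-sensitive mutant. The strain may actually have regained its unstable protein, possibly through a compensating mutation favoured during growth. In both cases, multiplication seems to replace the intended cells with less troubled ones.

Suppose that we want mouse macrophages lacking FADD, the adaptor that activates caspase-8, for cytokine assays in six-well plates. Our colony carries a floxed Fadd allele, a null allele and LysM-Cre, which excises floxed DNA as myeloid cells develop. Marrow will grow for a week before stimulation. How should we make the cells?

Here too, growth separates an alteration from its measurement, giving any cell spared the cost time to take over. Losing FADD may handicap progenitors, as the polymer does edited cells, while those escaping excision would prosper like the recovered yeast. FADD would then look less important than it is.

That is a suspicion borrowed from caspase-8. There, flox/null LysM-Cre marrow in L929-conditioned medium can fail to yield deleted macrophages, perhaps because a single excision kills progenitors early. Flox/flox marrow in recombinant M-CSF can succeed without blocking necroptosis, the death that caspase-8 restrains. Laboratories' results are mixed, and neither change has been tested alone.

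For FADD, therefore, pilot the whole combination. Breed flox/flox LysM-Cre donors and Cre-negative littermates, leaving out the null allele. Grow their marrow in 100 ng/mL recombinant M-CSF, and replate on day 6. On day 7, compare yields and check the finished cells by PCR and immunoblot, which should show excision and loss of FADD.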